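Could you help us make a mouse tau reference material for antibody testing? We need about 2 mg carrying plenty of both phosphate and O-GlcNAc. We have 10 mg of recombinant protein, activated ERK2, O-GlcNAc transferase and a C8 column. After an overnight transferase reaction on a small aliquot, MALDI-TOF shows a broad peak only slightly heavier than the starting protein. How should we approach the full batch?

A broad, slightly shifted peak is what you get when the transferase modifies some molecules and misses others. You need to collect the modified ones before adding phosphate. C8 can enrich glycosylated tau, but loses that ability after phosphorylation, probably because mixed phosphoforms hide the small retention difference.

Try this sequence on an aliquot first, since both enrichment and kinase activity need confirming with your construct.

1. Incubate 0.8 mM tau with 10 µM transferase and 10 mM UDP-GlcNAc at pH 7.6 and 31°C for three days.
2. Heat, centrifuge and collect narrow C8 fractions.
3. Divide each fraction's mass gain by 203 Da, and check that this sugar count changes across the peak.
4. Reserve the best fractions. Desalt the remainder and repeat the reaction and separation.
5. Combine and desalt the enriched pools, then phosphorylate them beside a sugar-free control.

Running ERK2 first offers only about 1.4 times the crude glycosylation, with no subsequent enrichment. Running it last should give nearly normal phosphate loading. Label your reference as a mixture and report its measured averages.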